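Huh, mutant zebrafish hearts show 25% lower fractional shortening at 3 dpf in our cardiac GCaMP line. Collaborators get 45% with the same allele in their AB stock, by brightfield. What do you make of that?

Assuming both figures are reductions relative to siblings, the phenotype replicates, and its size could differ for three reasons.

1. Measurement is likeliest if you used fluorescence, since GCaMP brightens during contraction and shifts the apparent wall. Remeasure by brightfield, matching their chamber, axis, temperature and tricaine dose.
2. GCaMP buffers calcium and could weaken controls, partly rescue mutants or both, especially if your gene affects calcium handling. Compare mutants and wild types with and without the transgene in the same clutches, all by brightfield. Report the mutation's effect from the transgene-negative fish.
3. Background may modify the allele. If transgene-negative mutants are still mild, outcross to their AB stock for two or three generations.

Swap raw values and a few videos first. That will show whether controls or mutants differ, and whether the gap exceeds clutch variation.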